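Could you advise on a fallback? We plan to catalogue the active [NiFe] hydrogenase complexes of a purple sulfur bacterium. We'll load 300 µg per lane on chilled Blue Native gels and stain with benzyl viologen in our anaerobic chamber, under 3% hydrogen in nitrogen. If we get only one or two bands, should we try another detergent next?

I'd first question letting one customary input level decide what exists. A test adequate for strong responders can leave weak ones at background, so that "less" reads as "none". Antibody staining that finds the protein LRRK2 in human immune cells can make normal mouse cells look like knockouts, probably because they contain less of it.

Your input is hydrogen, and the chamber supplies about a thirtieth of what the pure gas would. Complexes needing more could drop out of your catalogue despite being well extracted.

With a cyanobacterial Hox hydrogenase, chamber gas can hide even a major complex, probably through hydrogen shortage. For your organism that is only a suspicion, so test it on duplicate gels. Seal one in a gas-tight vessel with anoxic 1 mM benzyl viologen, flush with 100% H2 at a safely vented station, and keep it under that gas until no new bands appear. Stain the other equally long in chamber gas, purely for comparison. Build your catalogue from the first, counting bands absent from a hydrogenase deletion strain.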